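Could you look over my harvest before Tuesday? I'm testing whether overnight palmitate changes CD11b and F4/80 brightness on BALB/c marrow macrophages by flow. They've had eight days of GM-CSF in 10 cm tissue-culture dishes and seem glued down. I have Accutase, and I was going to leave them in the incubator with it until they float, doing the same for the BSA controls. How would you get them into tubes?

Keep the dishes out of the incubator, and let a scraper finish the job. Warm Accutase can take away part of your CD11b signal and still leave about half the cells attached. Your BSA controls won't necessarily lose the same share as the palmitate group.

1. Rinse with PBS lacking calcium and magnesium.
2. Apply 4 mL of room-temperature Accutase for ten minutes on the bench. Stop when the timer rings, however many cells remain.
3. Transfer the released cells to cold medium containing 10% serum.
4. Scrape the others gently into cold PBS, rinse the dish and combine everything.
5. Pellet for ten minutes at 300 × g, wash, and stain, including a viability dye.

The evidence is modest, so check your own antibodies. Scrape spare dishes from both groups after 15 minutes in EDTA on ice. For each marker, divide Accutase intensity by EDTA intensity in equivalent live gates. If that falls short of one by more than your replicates vary, shorten the digestion or adopt EDTA. Compare viability and subsets too, since even cool Accutase can shift F4/80 and subset frequencies, while EDTA leaves only about 70% alive. Avoid trypsin, which strongly reduces F4/80.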